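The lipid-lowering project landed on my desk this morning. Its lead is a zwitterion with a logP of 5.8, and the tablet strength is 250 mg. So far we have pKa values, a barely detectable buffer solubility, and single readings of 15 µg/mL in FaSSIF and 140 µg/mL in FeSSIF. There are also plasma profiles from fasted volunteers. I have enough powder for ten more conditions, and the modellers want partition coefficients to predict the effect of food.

Only about 4 mg would dissolve in 250 mL of FaSSIF, so fasted solubility probably controls exposure. Neither medium contains fatty acid. If oleic acid halves that solubility, as it can for such molecules, I would predict too much fasted absorption and too little food effect. Precedent is sparse, so I need to measure the direction.

Eight conditions will cover FaSSIF at pH 6.5 and FeSSIF at pH 5, 6.5 and 7, each plain and supplemented. Per millilitre, the fasted supplement is 0.53 mg oleic acid with 0.027 mg cholesterol, and the fed supplement is 6.5 mg with 0.72 mg. My two spares go to oleic acid alone. Fed values could rise or fall with pH, so my dilutions must tolerate fivefold either way.

I will fit plain and supplemented pairs separately, beginning with fasted pH 6.5 and fed pH 5. The model is S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), with neutral and ionized aqueous solubilities S0 and Si, coefficients Kn and Ki, and bile salt molarity B.

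Once residuals are checked, both sets go into fasted and fed simulations. I favour the supplemented set unless the volunteers' profiles disagree.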